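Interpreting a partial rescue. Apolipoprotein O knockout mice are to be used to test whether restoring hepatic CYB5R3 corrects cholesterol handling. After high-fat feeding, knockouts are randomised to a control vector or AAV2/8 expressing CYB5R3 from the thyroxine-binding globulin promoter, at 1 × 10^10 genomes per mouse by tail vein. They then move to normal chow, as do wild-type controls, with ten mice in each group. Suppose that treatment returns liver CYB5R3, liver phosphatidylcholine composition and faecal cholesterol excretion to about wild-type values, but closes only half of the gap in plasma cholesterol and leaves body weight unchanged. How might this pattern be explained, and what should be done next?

A partial rescue first raises the question of whether enough enzyme was delivered, since 1 × 10^10 genomes is a modest dose that may miss some hepatocytes. For that to explain the result, the liver defect should also remain partly uncorrected. Here CYB5R3, phosphatidylcholine composition and faecal cholesterol excretion are all back to about normal, so underdosing is an unlikely explanation. The change to chow cannot account for the improvement either, because the control-vector knockouts share it.

The pattern fits the reach of the treatment. The promoter confines expression to hepatocytes, while apolipoprotein O remains absent throughout the body. Plasma cholesterol reflects intestinal absorption, lipoprotein production and clearance, and exchange with peripheral tissues, as well as excretion. Unchanged body weight suggests that any excess fat, and its influence on lipoproteins, persists. Stores built up during high-fat feeding may also take time to clear after excretion recovers.

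The next step is to follow plasma cholesterol for longer, with lipoprotein fractionation and body composition measurements, and to add a group given hepatic apolipoprotein O itself. Continued narrowing would indicate a lag. Fuller correction by apolipoprotein O would indicate a liver function independent of CYB5R3, while the same residual gap would point outside the liver.

Restoring hepatic CYB5R3 is thus sufficient to correct the phospholipid and excretion defects and about half of the plasma cholesterol excess, with the remainder most plausibly arising through other routes.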